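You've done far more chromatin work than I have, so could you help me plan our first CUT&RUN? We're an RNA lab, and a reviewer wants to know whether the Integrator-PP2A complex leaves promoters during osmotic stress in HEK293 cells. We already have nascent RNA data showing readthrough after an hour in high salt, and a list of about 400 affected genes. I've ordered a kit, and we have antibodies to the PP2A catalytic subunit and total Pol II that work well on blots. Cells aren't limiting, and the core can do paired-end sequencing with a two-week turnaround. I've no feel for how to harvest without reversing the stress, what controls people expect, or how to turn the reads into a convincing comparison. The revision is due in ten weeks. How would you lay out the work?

I'd pilot first and order Integrator antibodies now, ideally INTS6 or INTS8 plus INTS11. PP2A's catalytic subunit belongs to many complexes, so it can't answer the reviewer alone. Even at your 400 genes, other PP2A complexes could keep its signal up while Integrator leaves. Blot performance also doesn't predict CUT&RUN success.

- In weeks 1 to 3, test antibodies on 500,000 cells each, using about 0.5 µg overnight, with IgG and H3K4me3 controls. Compare native and lightly fixed cells, and sequence the pilot.
- To preserve the stress, add 0.1% formaldehyde directly to the treatment medium for two minutes, quench with glycine, then scrape. Treat controls identically, and reverse crosslinks before purifying DNA.
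- In weeks 4 to 6, run three biological replicates of control and one-hour stress, with the Integrator subunits, PP2A, Pol II and IgG in both conditions. Add equal spike-in to equal cell numbers, sequence 5 to 10 million read pairs each, and confirm readthrough by RT-qPCR in parallel dishes.
- In weeks 7 and 8, align with Bowtie2, count fragments within 500 bp of start sites, and run DESeq2 with spike-in size factors. Compare your 400 genes with expression-matched unaffected genes.

Base the claim on INTS6 or INTS8, which link PP2A to Integrator, and report PP2A separately if it disagrees. Show Integrator relative to Pol II, since losing both could simply mean less polymerase at promoters. That leaves two weeks for writing. If the pilot fails, switch to double-crosslinked ChIP-qPCR at about ten promoters, which suits indirectly bound proteins and avoids the sequencing queue.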